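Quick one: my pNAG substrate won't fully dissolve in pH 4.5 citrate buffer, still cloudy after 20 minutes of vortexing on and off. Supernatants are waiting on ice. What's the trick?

Warm it up, as pNAG dissolves very slowly at room temperature.

1. Put the tube in a 37 °C bath for 10 to 15 minutes and bath sonicate for about five if you can. If it stays cloudy, try 50 °C briefly, then cool to 37 °C. Keep it off ice, where it can come back out.
2. If that fails, check the concentration. Typical recipes use 1 to 3.5 mg/ml, roughly 3 to 10 mM, and the top end often needs sonication. Diluting to 1 to 2 mM works if all supernatants and lysates get the same solution.
3. As a fallback, dissolve fresh powder at 50 mM in DMSO and dilute to 1 to 2 mM in warm citrate buffer.

Your supernatants will be fine covered on ice for a few hours. Before loading, mix a little substrate with stop buffer. It should stay nearly colorless, and obvious yellow means it has hydrolyzed and needs remaking.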